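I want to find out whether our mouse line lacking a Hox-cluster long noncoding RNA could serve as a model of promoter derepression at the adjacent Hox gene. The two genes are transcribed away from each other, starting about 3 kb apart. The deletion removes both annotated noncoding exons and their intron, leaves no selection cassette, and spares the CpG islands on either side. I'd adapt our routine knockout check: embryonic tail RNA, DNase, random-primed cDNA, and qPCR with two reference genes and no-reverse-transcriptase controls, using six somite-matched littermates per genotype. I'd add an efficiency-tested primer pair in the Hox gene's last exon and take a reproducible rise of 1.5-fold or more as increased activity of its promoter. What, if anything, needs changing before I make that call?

To make this call, I need the rise to be real and the extra RNA to start at the Hox promoter. Somite-matched littermates address developmental stage, while DNase, no-reverse-transcriptase controls, two references and tested primers address measurement. With a standard deviation of around 0.3 cycles, six per genotype should resolve the 0.58 cycles corresponding to 1.5-fold.

Where the RNA starts is less certain. Random priming and a last-exon amplicon count any transcript crossing that exon, from either strand and any start site. There is no cassette to supply a foreign promoter, and the deletion should leave the Hox promoter intact. But what else has it rearranged?

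Because the genes diverge, the deleted segment lies upstream of the Hox gene. Both flanking CpG islands remain, and such islands often initiate transcription in both directions. Removing the whole annotated gene brings the far island closer and may remove termination signals that stopped transcripts heading toward Hox. RNA from there, or from the near island, could cross the remaining few kilobases and run through or splice into the Hox gene. I don't know that this happens, but nothing in the design excludes it. It could give a reproducible, genotype-dependent rise that passes all my controls with no change in Hox promoter activity, and I would adopt the wrong model.

So I will keep the qPCR as a screen, but a rise will need two checks on the same RNA from both genotypes. First, I will use strand-specific RT-PCR to look for Hox-sense transcripts linking the upstream region to the Hox exons. Second, I will use a quantitative, cap-dependent 5′-end assay to measure RNA beginning at the normal Hox start site. I will treat the line as a candidate derepression model only if those correctly initiated transcripts increase.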